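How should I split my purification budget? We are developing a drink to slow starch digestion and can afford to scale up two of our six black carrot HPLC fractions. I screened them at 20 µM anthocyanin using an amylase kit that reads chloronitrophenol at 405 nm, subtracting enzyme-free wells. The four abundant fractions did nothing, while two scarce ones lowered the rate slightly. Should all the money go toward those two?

Recheck the four before spending anything. Black carrot fractions can boost the kit's apparent product signal despite blanking, so you might discard your best inhibitor. This isn't settled across labs, so test yours.

Send all six for single-injection calorimetry, specifying 1 mM substrate, 37 °C and enzyme injected to roughly 5 nM. Request an uninhibited control plus each fraction at 100 and 20 µM. Inhibitors depress starting power and prolong the run without much changing total heat. If calorimetry finds inhibition at 20 µM that the kit missed, choose your two by the calorimetric ranking.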